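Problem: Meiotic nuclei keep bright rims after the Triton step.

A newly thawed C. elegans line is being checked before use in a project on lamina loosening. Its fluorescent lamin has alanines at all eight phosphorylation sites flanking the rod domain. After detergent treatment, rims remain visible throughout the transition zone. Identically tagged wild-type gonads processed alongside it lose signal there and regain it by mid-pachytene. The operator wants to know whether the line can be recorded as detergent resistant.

Accept the resistance and quantify it in the usual way. For each extracted gonad, subtract background and express meiotic rim intensity as a percentage of mitotic rim intensity. Compare the line with wild type, counting each gonad as one replicate. If you need more samples, treat dissected gonads with 0.5% Triton X-100 in PBS for five minutes, fix in 2% formaldehyde for ten, wash, and image within a day.

Extraction can mislead when a mutant keeps enough phosphorylation for its lamin to wash out, yet too little for lamin to move normally into the nuclear interior. A partial mutant that extracts like wild type therefore needs its rim-to-interior ratio measured in untreated gonads before anyone calls it normal.

This line lacks all eight sites, and its lamin stays in place, so there is no normal-looking result that could conceal a defect. The parallel wild type also shows that the detergent worked. Extraction alone answers the question, and the line can serve as the resistant control in later experiments.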